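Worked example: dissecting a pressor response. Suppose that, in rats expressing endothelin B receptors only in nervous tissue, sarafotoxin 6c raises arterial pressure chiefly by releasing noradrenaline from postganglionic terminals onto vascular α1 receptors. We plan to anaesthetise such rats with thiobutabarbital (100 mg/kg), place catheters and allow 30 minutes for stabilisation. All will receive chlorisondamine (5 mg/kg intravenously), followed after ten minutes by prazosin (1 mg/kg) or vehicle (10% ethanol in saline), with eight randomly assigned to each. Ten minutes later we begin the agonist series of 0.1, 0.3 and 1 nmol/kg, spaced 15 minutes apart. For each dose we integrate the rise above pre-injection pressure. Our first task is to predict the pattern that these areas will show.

The obvious prediction is that vehicle-treated rats will show pressor areas that grow with dose, while prazosin-treated rats will show much smaller ones. If noradrenaline acting on α1 receptors supplies most of the response, blocking those receptors should remove most of it.

What could undo this is the chlorisondamine. Every animal has had its sympathetic outflow interrupted, so might there be no neural response left for prazosin to block? That would be so if the agonist acted in the brain or on preganglionic neurons, because its signal would have to cross the blocked nicotinic synapses. Our supposition, however, places the action at postganglionic terminals, downstream of the block. These terminals still contain noradrenaline, and the vessels can still respond to it. Ganglionic blockade actually helps, because it removes the baroreflex buffering that would otherwise blunt a rise in pressure.

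It also makes the groups easier to compare. Prazosin alone would lower pressure considerably by removing resting sympathetic tone, but chlorisondamine has already removed most of that tone in both groups, so their starting pressures should be fairly similar. A 1 mg/kg dose of prazosin should maintain substantial α1 blockade over the roughly one-hour experiment. If one response has not fully subsided before the next injection, the later areas will reflect cumulative dosing, which may alter the steepness of the curve without erasing the difference between treatments.

The straightforward prediction therefore holds. Vehicle-treated rats should show clear, broadly dose-related pressor areas despite ganglionic blockade, and prazosin should markedly reduce them, with the largest absolute separation at the more effective doses. A small residual response is compatible with a mechanism that is chiefly, though not wholly, mediated by α1 receptors.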